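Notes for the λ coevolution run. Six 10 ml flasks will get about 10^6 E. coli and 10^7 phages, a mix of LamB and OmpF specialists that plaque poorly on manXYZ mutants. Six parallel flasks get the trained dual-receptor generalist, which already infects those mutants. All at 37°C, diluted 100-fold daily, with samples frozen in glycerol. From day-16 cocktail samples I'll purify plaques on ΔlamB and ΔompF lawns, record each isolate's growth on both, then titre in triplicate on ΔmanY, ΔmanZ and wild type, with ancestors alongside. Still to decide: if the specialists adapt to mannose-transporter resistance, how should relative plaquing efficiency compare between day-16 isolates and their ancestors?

A plaque tells us that a phage can complete repeated infections on that lawn. Dividing the titre on ΔmanY or ΔmanZ by the wild-type titre cancels stock concentration and shows how well it manages without the mannose transporter. Without adaptation, day-16 isolates would keep their ancestors' low ratios.

What else could raise the ratio? A stray trained generalist could, and even a small introduction might spread once manXYZ mutants become common. But it would grow on both ΔlamB and ΔompF, and we record that for every purified isolate. To pass as a specialist, it would have to both contaminate the flask and lose a receptor, which is much less likely. We need only sequence any dual-receptor isolates before interpreting them.

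Rare mutants arising in our stocks could also make plaques, but they would give tiny ratios, and the ancestors show us that background.

If the specialists adapt, we expect their relative plaquing efficiency to be well above their ancestors', plausibly by orders of magnitude and approaching one, while they still grow on only one receptor knockout. The gain should generally appear on both ΔmanY and ΔmanZ, though not necessarily equally. Where an ancestor gives no plaques, we report the detection limit.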